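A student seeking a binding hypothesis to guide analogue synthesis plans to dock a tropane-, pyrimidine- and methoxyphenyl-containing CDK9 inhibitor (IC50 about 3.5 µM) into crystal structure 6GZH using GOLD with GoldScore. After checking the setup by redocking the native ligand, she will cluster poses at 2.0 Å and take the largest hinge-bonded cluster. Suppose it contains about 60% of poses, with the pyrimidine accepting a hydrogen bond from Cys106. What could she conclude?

I picture the inhibitor arriving from water with its tropane nitrogen, if it is a free amine, probably protonated. Inside CDK9 it keeps flexing, water competes for its hydrogen bonds, and the glycine-rich loop moves above it. Docking freezes most of this, so could the chosen pose fall apart once everything moves?

For that to spoil the hypothesis, the core would have to leave the hinge or flip over. A pyrimidine accepting a hydrogen bond from the backbone NH of Cys106 is a typical kinase anchor, and this pocket is already shaped around an inhibitor. I would expect most movement in the tropane and methoxyphenyl groups, with the anchor more likely to hold. Successful redocking supports the setup, although it cannot prove a different ligand's pose. I also read the 60% as convergence of the search, which gives neither occupancy nor the probability of being correct.

She can conclude that she has a plausible, reproducibly found ATP-site binding mode with the pyrimidine at the hinge, which is enough to guide synthesis. I would hold the peripheral contacts more loosely, vary the groups predicted to face solvent, and test the anchor with an analogue replacing the accepting nitrogen with CH, which should lose substantial potency.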